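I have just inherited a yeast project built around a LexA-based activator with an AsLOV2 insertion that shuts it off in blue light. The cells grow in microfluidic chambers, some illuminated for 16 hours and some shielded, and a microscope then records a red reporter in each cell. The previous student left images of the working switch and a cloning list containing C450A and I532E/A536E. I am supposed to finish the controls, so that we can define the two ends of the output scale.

What matters here is that the reporter collects the effects of 16 hours of light. Changing to yeast and a microscope does not remove that concern. Under such exposures, a cysteine mutant like C450V can still switch around 20-fold when the parent manages somewhat over a hundredfold. C450A removes the same adduct, so I have no grounds to trust it more. I532E/A536E loosens the Jα helix without fully reproducing the lit state, and can respond just as much. Using that pair as fixed endpoints could distort my entire scale.

Q513L is the better bet for the dark end. It disrupts the glutamine that passes flavin changes to the helix, which might include changes from photoreduction, although that explanation is not established.

My plan is as follows.

1. I will clone Q513L first, checking the position against full-length phototropin numbering.
2. I will load that strain, the parent and an activator lacking AsLOV2 into lit and shielded chambers, using the real intensity for all 16 hours.
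3. I will set camera exposure to cover the parent's whole range. Any conventional mutant I include needs room for a change of tenfold or more.
4. I will image reporter-free yeast for autofluorescence and calculate (dark − background)/(light − background).
5. I will accept Q513L only if the ratio is close to one and its brightness matches the shielded parent's. An inactive activator would pass the first test alone.
6. If a mutant dims while the insert-free strain holds steady, I will suspect residual switching rather than phototoxicity.
7. I will take the lit end from the illuminated parent. If we later need lit-state measurements minutes after the LEDs go off, I will pre-illuminate V416L, which takes over an hour to recover, after confirming that it reaches the lit output.

This guidance rests on limited mammalian-cell evidence, and other groups' results are mixed. My own chambers will have to show that it holds.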